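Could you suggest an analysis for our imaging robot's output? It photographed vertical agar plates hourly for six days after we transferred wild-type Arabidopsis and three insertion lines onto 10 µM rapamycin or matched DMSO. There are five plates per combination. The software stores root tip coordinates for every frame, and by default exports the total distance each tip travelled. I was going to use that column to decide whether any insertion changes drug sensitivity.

Go back to the stored coordinates, because you need to know when the drug was working. On agar, roots can resume normal growth after only a day or two at this dose. The default export would blend that brief response with four or more ordinary days and make your genotypes look alike.

Split each track into consecutive 24-hour segments from transfer, which is the digital equivalent of marking tips daily. Within each genotype, divide the mean segment length on rapamycin by the mean on DMSO for the same day. Matching days matters because roots speed up with age. Plot the six ratios, with uncertainty estimated across plates.

If the ratios start low and approach 1, compare all genotypes over the same early period, probably the first 48 hours. Fit log growth in that period against genotype, treatment and their interaction, with plate as a random effect. The interaction tests for altered sensitivity. Present the whole curves and recovery times alongside it.

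This fading is not widely documented, and precipitation is only a suspected cause. If your curves show constant inhibition, the default export will serve.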